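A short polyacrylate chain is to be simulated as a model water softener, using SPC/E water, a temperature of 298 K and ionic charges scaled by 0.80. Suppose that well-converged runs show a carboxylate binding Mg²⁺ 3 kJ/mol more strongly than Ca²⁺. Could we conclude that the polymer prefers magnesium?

Two unlike candidates are being judged at one setting, and whichever it suits less tends to be underrated. An antibody pre-incubated on ice can likewise block a human protein yet seem inactive against the mouse version, which needs warmth to bind efficiently.

Here the setting is the scaling factor. With acetate, 0.80 describes magnesium acceptably but underbinds calcium, probably because calcium retains more charge beside oxygen. The false preference is about 3 kJ/mol, so we should suspect the polymer's entire margin.

Before concluding anything, calibrate each ion separately against experimental acetate binding at the working temperature. Start from 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling the partner's charges too. These values are unvalidated for polyacrylate, so check them against measured polymer affinities where possible. Then rerun, and claim only selectivity that clearly exceeds acetate's.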